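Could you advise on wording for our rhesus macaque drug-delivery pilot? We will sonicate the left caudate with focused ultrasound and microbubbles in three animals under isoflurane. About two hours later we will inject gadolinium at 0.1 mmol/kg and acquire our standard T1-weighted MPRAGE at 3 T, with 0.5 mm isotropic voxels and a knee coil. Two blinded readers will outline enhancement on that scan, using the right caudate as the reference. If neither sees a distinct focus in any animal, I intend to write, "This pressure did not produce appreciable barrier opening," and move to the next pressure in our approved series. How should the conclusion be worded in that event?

Any opening is created at sonication and then has two hours to reseal before tracer arrives. Substantial openings generally last longer than that, so the delay should not erase one, although it may weaken a marginal one. Isoflurane may influence the response, but it is part of the conditions being tested.

Gadolinium next circulates at a standard dose, and only a small fraction crosses even an opened barrier. That fraction accumulates over minutes while the blood concentration falls. A modest opening could therefore leave a low, diffuse tissue concentration that changes the signal by only a few percent.

The scan must then register that change. A knee coil can reasonably accommodate a macaque head, and 0.5 mm voxels make partial volume a minor concern. However, each holds one eighth the volume of a 1 mm voxel, so noise may be comparable to faint enhancement. A standard MPRAGE is also tuned for anatomical contrast, with no stated detection limit for gadolinium here.

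Finally, the readers retain only what looks like a distinct focus. The right caudate is a sensible reference, but coil shading can rival a small difference between sides, and adjacent vessels and choroid plexus enhance brightly. Diffuse leakage would receive no outline and count as zero. Blinding prevents bias, yet both readers and all three animals share this detection floor. Measuring the change in T1 across the whole target would average down noise, largely remove shading and require no visible edge.

The wording should be, "No focal enhancement was visible on MPRAGE with gadolinium given two hours after sonication; modest opening is not excluded." Missed leakage is a credible risk of uncertain size. Add T1 maps before and after gadolinium in these sessions, and raise the pressure only if the relaxation-rate change in the predefined target does not exceed that in the right caudate beyond measurement noise.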